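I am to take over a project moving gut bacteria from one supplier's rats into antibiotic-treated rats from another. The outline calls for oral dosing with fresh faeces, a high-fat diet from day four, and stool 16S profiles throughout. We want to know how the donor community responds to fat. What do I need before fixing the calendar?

First I'll pilot this exact direction in a few rats for four weeks, with our intended dosing and housing, sampling on the diet day too. I'll compare donor-specific and native stool variants against untreated rats from both suppliers, since recovered load proves no transfer. Day four worries me: in female Jackson mice, gavaged Taconic bacteria need about a week, and Jackson-to-Envigo gavage fails altogether. Rats may behave differently, hence the pilot. I'll pencil in at least a week's wait and commit once the sequences show transfer.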